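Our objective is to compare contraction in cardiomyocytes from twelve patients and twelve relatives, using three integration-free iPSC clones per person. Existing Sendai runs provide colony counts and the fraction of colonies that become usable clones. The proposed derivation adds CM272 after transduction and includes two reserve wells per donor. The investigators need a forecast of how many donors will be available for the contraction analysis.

The forecast will assume that CM272 is removed, because the proposed derivation could deliver no donors. The drug induces interferon genes and can abolish Sendai reprogramming, probably by blocking vector RNA replication. Treated reserves carry the same risk. Wells per donor will equal three divided by the product of untreated colonies per well and the usable fraction, rounded up, plus untreated reserves. Donor completion will be projected from drug-free records. Retaining CM272 would mean moving to episomal plasmids, which it helps. As evidence is limited, a small vehicle-controlled pilot may check the combination outside the forecast.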